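On a quick reading, I'd have said that yeast mothers don't need mitochondrial division to keep protein aggregates from their buds, since deleting the fission gene leaves retention intact. But unopposed fusion builds nets that trap aggregates by another means. Deleting a fusion gene too keeps mitochondria tubular and exposes the defect.

My general note is that an outcome can outlive its usual mechanism if something else delivers it.

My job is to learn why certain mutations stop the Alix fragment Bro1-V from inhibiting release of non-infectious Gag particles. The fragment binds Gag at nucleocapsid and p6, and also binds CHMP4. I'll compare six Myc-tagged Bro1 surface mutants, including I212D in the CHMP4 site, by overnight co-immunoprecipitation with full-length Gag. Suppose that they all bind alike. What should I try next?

I would be scoring attachment without asking what supplies it, and with two suppliers, losing one can look like losing nothing. The p6 contact is my mitochondrial net. It could keep every lane positive, and I'd wrongly strike Gag binding off my list of explanations. One difference helps: the nets arise from the deletion, whereas p6 is there from the start, so I can simply cut it off.

Next, then, I'll rerun all six beside wild type against Gag lacking p6, with full-length and nucleocapsid-deleted Gag for comparison. I212D is known to pass the full-length test and fail without p6, so its lost inhibition can't be assigned to CHMP4 alone. The other five I have to find out about. I'll blot for CHMP4 too, and favour that explanation only where both Gag contacts survive individually.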